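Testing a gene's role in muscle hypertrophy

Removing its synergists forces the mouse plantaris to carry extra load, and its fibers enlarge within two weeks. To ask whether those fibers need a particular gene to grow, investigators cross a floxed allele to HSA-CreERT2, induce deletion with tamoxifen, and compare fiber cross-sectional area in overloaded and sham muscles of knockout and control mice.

Give five daily tamoxifen doses, wait about two weeks, then operate and give no more. This driver is reliably fiber-specific only while satellite cells are quiescent. Their differentiating progeny activate its promoter, so maintenance doses appear to delete the gene there too, probably before fusion, and a fusion defect can then pass for a fiber defect. Confirm deletion in unoperated muscle, and measure expression restored by fusion with in situ hybridization. Substantial restoration makes normal growth inconclusive. Evidence is indirect and laboratories disagree, so test sorted differentiating progenitors for recombination on days 3–7.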